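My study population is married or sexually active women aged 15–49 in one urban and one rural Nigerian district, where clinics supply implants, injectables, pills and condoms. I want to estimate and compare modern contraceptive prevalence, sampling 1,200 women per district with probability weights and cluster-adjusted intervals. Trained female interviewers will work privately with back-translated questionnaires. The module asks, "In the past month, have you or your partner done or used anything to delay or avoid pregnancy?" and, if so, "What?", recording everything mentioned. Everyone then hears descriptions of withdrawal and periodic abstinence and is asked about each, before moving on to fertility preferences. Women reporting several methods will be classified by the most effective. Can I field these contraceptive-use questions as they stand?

The sampling is suited to the aim. With a design effect of two, 1,200 women would give a margin of about four percentage points or better in each district. Private interviews with female staff reduce concealment, and back-translation guards against changes of meaning. These measures cannot, however, recover use that the questions fail to elicit.

The descriptions of withdrawal and periodic abstinence will probably increase reports of those methods. That could lower the modern estimate if they displaced other answers, but everything is recorded and the most effective method takes priority. A woman reporting both pills and withdrawal remains a modern user, so the classification is safe provided her modern method has been mentioned.

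That proviso leads back to the opening question. "In the past month" is meant to define current use, but alongside "done or used anything" it can also suggest a recent action. A woman whose implant was inserted last year, or whose injection was given ten weeks ago, may reasonably answer no while fully protected. The word "used" will capture many such women, but cannot be relied upon to capture all. Someone who thinks of condoms mainly as infection protection may also omit them. A negative answer skips "What?", and the only further prompts concern traditional methods. The module thus gives a second chance to the methods outside the primary outcome and none to those within it. A missed implant user would be recorded as a non-user, or as a traditional user if she also acknowledges withdrawal.

Would the comparison survive even if both estimates were low? That would require similar losses in each district, yet the share of women using implants and injectables, and their reading of the question, may well differ between urban and rural settings. Studies disagree on whether naming each method uncovers much additional modern use, so the size of any undercount is unknown, but it could create or conceal a district difference, and weighting would not correct it.

I would not field the questions as they stand. Keep the opener, then ask every woman, whatever her answer, about current use of each modern method with a brief description, including sterilisation and IUDs obtained elsewhere. Word these items to cover an implant or device still in place and an injection still in effect, then apply the planned hierarchy.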